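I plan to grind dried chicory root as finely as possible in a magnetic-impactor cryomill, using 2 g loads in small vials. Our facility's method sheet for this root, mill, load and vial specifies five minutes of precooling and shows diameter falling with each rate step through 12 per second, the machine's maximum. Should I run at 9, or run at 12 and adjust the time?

Choosing a maximum can backfire, because many processes do best at moderate drive. Yeast engineered to destroy a protein, for instance, can clear less of it when given a great excess of the receptor responsible, possibly because the excess keeps the necessary partners apart.

Mills like yours can do something comparable, leaving root twice as coarse at 15 per second as at 10, with no recovery from longer grinding. But that requires a setting beyond the optimum. Your sheet covers your exact conditions, and fineness is still improving when the dial runs out.

So take your second option, since the best available rate is already known. Run at 12, precool as specified, and try four cycles of 2, 3 and 4 minutes. Keep the shortest program beyond which the powder gets no finer.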